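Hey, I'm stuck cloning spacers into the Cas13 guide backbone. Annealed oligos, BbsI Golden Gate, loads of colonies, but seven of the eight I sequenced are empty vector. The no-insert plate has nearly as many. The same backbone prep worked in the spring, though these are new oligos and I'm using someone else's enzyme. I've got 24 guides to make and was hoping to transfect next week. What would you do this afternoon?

My bet is that the borrowed BbsI isn't cutting, since a busy no-insert plate points to surviving backbone rather than bad oligos.

This afternoon, digest about 500 ng of backbone with that enzyme and with a fresh or trusted tube, and run both beside uncut plasmid. If only the trusted one cuts, you have your answer. If both cut, suspect the reaction buffer or cycling, or a final ligation step that lets the original vector re-form. If neither does, re-prep the backbone.

In parallel, cut 2 to 3 µg with good BbsI for one to two hours and gel-purify it. Check the oligo overhangs against your spring design, and check the spacers for internal BbsI sites. Anneal at 10 µM from 95 °C with slow cooling, dilute 1:200, and ligate 1 µl into 50 ng of vector using fresh ligase buffer. Unphosphorylated oligos are fine provided you don't dephosphorylate the vector. Transform today, including a no-insert control and an old working duplex if you have one.

If the control is nearly bare tomorrow, sequence two colonies per guide, which keeps next week realistic. If background persists, add a 30-minute BbsI digest after heat-inactivating the ligase, and screen by colony PCR with the U6 primer and each bottom oligo. That screen could also rescue clones from your existing plates.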